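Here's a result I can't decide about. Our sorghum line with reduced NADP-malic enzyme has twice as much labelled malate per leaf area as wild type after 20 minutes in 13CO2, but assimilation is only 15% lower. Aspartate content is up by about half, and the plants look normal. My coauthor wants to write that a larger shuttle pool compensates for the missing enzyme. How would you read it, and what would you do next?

I'd read it as malate backing up behind a slower decarboxylation step, and I wouldn't claim compensation yet. By 20 minutes label can also have reached slower, non-photosynthetic malate, so it gives only an upper bound on the shuttle pool, which may not have doubled. If all that malate were in the shuttle, twice the pool at 85% of the flux would mean each molecule waits about 2.4 times as long. The extra aspartate fits the same backlog, since the two acids are linked through oxaloacetate.

The mild phenotype may need no compensation, because wild type can have spare NADP-ME capacity. Your coauthor could still be partly right if higher bundle sheath malate drives the remaining enzyme faster, but that requires it to be unsaturated.

I'd proceed in this order:

1. Measure NADP-ME activity per leaf area, with PEP carboxykinase and NAD-ME alongside. Residual activity comfortably above assimilation favours spare capacity, while a rise in the other two suggests rerouting.

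2. Run A/Ci and light response curves. A decarboxylation limit should show most at high light and saturating CO2, and shrink in low light.

3. Label for 0, 5, 10, 20 and 40 s and 2, 5 and 20 min, using four or five plants per genotype. Compare absolute initial 13C incorporation, and separate fast and slow malate components. For each genotype, regress percent unlabelled malate on percent unlabelled aspartate across individual 0 to 20 s samples, and take 100 minus the intercept as the active percentage. This assumes that both active pools label at similar rates, which may not hold, especially with a backlog, so compare it with the fast component and the 20 min value. Check whether your twofold difference counts molecules or 13C atoms, since several carbons are labelled by 20 min.

4. Give a 15 s pulse and chase in ordinary air for up to 5 min. Slower clearance of C4 acid label and delayed 3PGA labelling support a backlog. Normal fast clearance with a persistent malate remainder points to storage.

Even a larger fast pool wouldn't prove compensation, which needs evidence that assimilation falls when the pool is reduced. If you must submit now, I'd write: "Reduced NADP-ME was associated with greater labelled malate and total aspartate but only 15% lower assimilation, consistent with accumulation of C4 acids upstream of decarboxylation."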